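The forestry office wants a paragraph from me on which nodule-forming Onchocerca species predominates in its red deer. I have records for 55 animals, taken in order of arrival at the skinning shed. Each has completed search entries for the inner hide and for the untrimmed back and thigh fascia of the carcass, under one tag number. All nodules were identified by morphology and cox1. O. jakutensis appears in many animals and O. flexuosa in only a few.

So little O. flexuosa would worry me if only hides had been searched, because skinning tends to leave its nodules on the back muscles while carrying off those of O. jakutensis. Here, though, every deer's fascia was searched before trimming, so both species were sought where they lie. I can read the records at face value. I'll divide each species' positive animals by 55, count mixed infections toward both, and add binomial confidence intervals. My paragraph will say that O. jakutensis was the more frequently found nodule former in these deer.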